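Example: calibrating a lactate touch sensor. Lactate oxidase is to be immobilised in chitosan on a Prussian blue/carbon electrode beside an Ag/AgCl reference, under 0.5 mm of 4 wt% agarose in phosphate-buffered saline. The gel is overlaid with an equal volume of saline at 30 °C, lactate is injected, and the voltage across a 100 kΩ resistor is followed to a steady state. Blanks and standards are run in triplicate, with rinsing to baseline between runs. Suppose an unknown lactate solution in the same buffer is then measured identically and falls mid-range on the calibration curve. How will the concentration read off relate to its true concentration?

The detail that stands out is the equal volume of gel and overlying saline. A 4 wt% agarose gel is mostly water and lactate diffuses through it freely, so lactate added to the overlay spreads into roughly twice that volume. The concentration in the gel approaches about half the initial overlay concentration, and the level at the enzyme is somewhat lower because lactate is consumed there. Equilibration across 0.5 mm takes roughly several minutes, which is why the voltage is followed until it settles.

Could this make the unknown read low by half? It would if the standards had been measured without that dilution, or if the unknown had been read before reaching steady state. Here both pass through the same gel, with the same volumes, buffer, temperature, resistor and endpoint. The dilution and the diffusion gradient are therefore already built into the calibration curve. Rinsing to baseline prevents lactate left in the gel from adding to the next run, and a mid-range response avoids both the noise near the blank and saturation at the top.

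An unknown and a standard of equal concentration will give the same voltage. With the curve plotted against the concentrations of the standard solutions injected, the value read off will equal the unknown's true concentration, within the precision of the replicates and the fit. No dilution correction is needed.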